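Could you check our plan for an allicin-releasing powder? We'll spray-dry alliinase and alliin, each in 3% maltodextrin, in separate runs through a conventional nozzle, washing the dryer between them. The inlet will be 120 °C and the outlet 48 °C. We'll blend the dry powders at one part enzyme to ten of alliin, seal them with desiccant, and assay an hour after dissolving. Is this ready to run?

With any powder meant to react on wetting, I look for a stage in manufacture when both partners are wet together. Co-drying has such a stage. Feeding alliinase through the core of a three-fluid nozzle forfeits upwards of a fifth of the yield, probably because alliin reaches it before the centre dries. In that process, you would put alliin inside and enzyme outside.

Your separate runs mean that no droplet contains both. They meet as dry solids, and your packaging keeps them so. You are also using conditions in which ordinary spray drying suits this enzyme: with maltodextrin and a mild outlet, expect it to retain about 95% of its activity or better. The ratio and conversion time are appropriate, so run it as written.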